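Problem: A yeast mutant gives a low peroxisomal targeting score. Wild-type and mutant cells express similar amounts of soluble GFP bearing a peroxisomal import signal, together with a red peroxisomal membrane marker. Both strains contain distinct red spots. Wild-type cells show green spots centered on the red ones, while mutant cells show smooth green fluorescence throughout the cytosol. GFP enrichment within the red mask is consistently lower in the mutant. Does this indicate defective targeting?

Mask measurements register only signal inside the outline, so they mislead when recruited protein collects in puncta next to the organelle. Here, wild-type GFP is centered on peroxisomes and mutant GFP is diffuse. There is no adjacent pool to miss, and proximity scoring is unnecessary.

Accept the result as reduced targeting. Subtract camera background, divide mean peroxisomal GFP by mean cytosolic GFP, and compare strains using averages from independent cultures. To confirm that the mutation is responsible, restore the wild-type gene and check that enrichment returns.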